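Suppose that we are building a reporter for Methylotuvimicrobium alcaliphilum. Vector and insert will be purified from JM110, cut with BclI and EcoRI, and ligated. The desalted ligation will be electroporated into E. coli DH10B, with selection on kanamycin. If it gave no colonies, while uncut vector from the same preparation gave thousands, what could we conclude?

DNA without its usual methyl marks is entering a new host, and that can make a good construct appear defective. The probable explanation requires a recipient that cuts unprotected sites. In M. alcaliphilum, plasmid lacking Dcm or both Dam and Dcm marks can give no colonies, which is why DNA for that organism is prepared in Dam⁺ Dcm⁺ E. coli.

The cells in this cuvette, however, are DH10B. They lack the EcoKI restriction system and accept unmethylated DNA, as the uncut control would confirm.

The ordinary reading therefore holds: the cells and selection work, and the cloning has supplied too few viable circles. Check fragment recovery on a gel, use fresh ligase buffer, and repeat at about three inserts per vector. Once a clone is verified, its routine DH10B miniprep will carry both marks and be ready for the methanotroph.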